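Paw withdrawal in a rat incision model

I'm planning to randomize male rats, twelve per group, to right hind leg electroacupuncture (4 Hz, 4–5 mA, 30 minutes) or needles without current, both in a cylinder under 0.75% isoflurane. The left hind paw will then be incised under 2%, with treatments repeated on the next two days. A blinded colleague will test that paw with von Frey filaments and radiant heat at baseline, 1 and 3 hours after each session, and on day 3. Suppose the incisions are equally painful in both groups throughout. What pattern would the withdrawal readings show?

Withdrawal is a motor response, so equal pain gives equal readings only if both groups are equally able to respond. The question is whether anything besides pain would separate them at testing.

Residual anaesthetic could raise thresholds and lengthen latencies. However, isoflurane clears quickly, and rats are generally alert well within an hour of an exposure like this. Both groups receive the same amount, so any remaining effect would be shared.

The current is a more specific concern. Thirty minutes at 4–5 mA will make the right leg twitch, and a tired or sore right leg could make a rat reluctant to lift the left paw, imitating analgesia. That would require enough impairment to compromise support an hour or more later. Twitches at 4 Hz are much less fatiguing than sustained contraction, the tested leg receives no direct stimulation, and a rat on four feet can flick one paw with little transfer of weight. A large effect is unlikely, and would probably show as altered stance or gait.

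Strong stimulation can also inhibit withdrawal reflexes elsewhere in the body. The immediate form of this inhibition generally fades within minutes, well before the first reading. Longer-lasting inhibition of nociceptive transmission would be the analgesia under study, which the supposition excludes.

The two groups should therefore follow essentially the same course. From similar baselines, von Frey thresholds and heat latencies would fall sharply at 1 and 3 hours after incision, remain low over the next two days, and perhaps recover partly by day 3, with heat sensitivity tending to recover sooner. There would be no consistent advantage for electroacupuncture, and no rise after each session that was confined to the stimulated rats.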